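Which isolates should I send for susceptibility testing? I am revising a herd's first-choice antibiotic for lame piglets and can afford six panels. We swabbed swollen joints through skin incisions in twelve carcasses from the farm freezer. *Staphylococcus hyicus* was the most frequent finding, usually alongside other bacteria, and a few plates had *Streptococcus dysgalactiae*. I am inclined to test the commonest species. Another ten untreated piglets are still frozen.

Sample those ten before choosing, or you may select a drug against skin flora. Searing alone often leaves mixed growth, so wipe the cleaned skin with 70% alcohol, allow evaporation, set flammables aside and flame for 2–4 seconds before incising. This appears to help substantially, though support is limited, so see whether your plates become cleaner. Contaminants will still get through, so start each piglet with a normal-looking opposite joint for comparison. Spend your panels on pathogens that grow pure and plentifully from joints with lesions and are uncommon in the controls.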